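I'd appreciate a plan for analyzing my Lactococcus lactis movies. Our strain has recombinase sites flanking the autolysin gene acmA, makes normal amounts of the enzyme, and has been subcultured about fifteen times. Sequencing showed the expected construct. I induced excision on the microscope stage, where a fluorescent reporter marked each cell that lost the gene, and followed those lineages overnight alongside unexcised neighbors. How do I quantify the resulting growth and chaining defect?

The deletion happened on the stage, after all fifteen subcultures. Mutants propagated without a separation enzyme can recover considerably despite clean sequencing, which makes comparing early and late passages necessary. Your cells had the enzyme until filming, so that history gave them no loss to adapt to.

Proceed with ordinary lineage analysis. Align lineages at reporter onset, then plot elongation rate and cells per chain by generation against unexcised neighbors. Allow for inherited enzyme to dilute, estimate uncertainty across independent movies, and report the difference as the initial effect of deletion.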